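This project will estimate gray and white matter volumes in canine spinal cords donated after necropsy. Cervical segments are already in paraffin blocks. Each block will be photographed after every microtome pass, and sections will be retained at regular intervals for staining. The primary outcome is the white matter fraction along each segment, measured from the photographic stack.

Images of a wax block combine light reflected at the cut with light returning from inside. A frontal view therefore assigns buried tissue to the wrong slice. Exact Brewster illumination isolates the surface, but mainly displays blade marks, probably because reflection from the wax masks the tissue. We will deliberately illuminate slightly off that angle.

**Initial geometry.** The block's long axis will lie horizontally between a wide, even source and a telecentric camera. Each will stand about 57° from the normal, following θ = arctan(n), where n is the refractive index. A polarizer will transmit the s-polarized reflection.

**Lighting calibration.** This stage matters most for segmentation. On a face containing both tissue classes, we will raise only the source by a few degrees, point it down at the block, and record several offsets. Heavy striping over faint horns will call for more offset, and visible submerged cord will call for less. We will secure the source where contrast is greatest with negligible show-through, even if stripes persist.

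**Labels.** Gray matter will be identified by its butterfly shape. Because brightness order can invert with lamp position, any adjustment will trigger a review of thresholds.

**Processing.** An affine transform fitted to a grid in the cutting plane will undo foreshortening. Frame alignment will allow only translation along microtome travel. We will compare column normalization against neighbors with Fourier masking of the stripe band, preserving the center. Both will include median filtering, and the cleaner version will be segmented. The outcome will be white matter voxels divided by all cord voxels at each level.

**Validation.** Support for this lighting is qualitative and limited to brain, so we will pilot it on spare cord. Boundaries must agree with matched stains, and orthogonal views must be free of smearing along the cutting depth before we cut the study blocks.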